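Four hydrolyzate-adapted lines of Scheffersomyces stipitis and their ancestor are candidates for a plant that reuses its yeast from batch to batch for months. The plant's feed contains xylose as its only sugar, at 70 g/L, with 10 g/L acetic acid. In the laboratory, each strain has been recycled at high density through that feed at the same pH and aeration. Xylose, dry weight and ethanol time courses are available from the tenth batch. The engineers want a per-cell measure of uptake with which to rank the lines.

Most people would first divide the sugar consumed by the time and the amount of yeast, then sort the results. Following how the measurements arise shows that this is correct here.

1. Let S be xylose concentration and X be biomass concentration. Write uptake per unit biomass as c × f(t), where c is the fully induced rate in this feed and f(t) is the degree of induction, between zero and one. Then −dS/dt = c × f(t) × X(t).

2. Integrate from the start of the batch to time T. Treating c as roughly constant while xylose is plentiful gives S(0) − S(T) = c × T × mean(fX).

3. Divide by time and mean biomass. The measured rate is q = [S(0) − S(T)] / [T × mean(X)] = c × F, where F is the biomass-weighted mean of f.

4. Ask whether F can differ among strains. Cells coming off glucose start with low f, and acetic acid can slow its rise. A line that induces quickly can then overtake one with higher c. When a process includes that switch, both glucose-grown and xylose-grown inocula should be tested.

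5. Apply this to the plant. Xylose is the only sugar, and the measured cells have already spent nine batches on it. Neither they nor the production cells are emerging from glucose repression. Thus F is close to one, and q estimates the induced capacity that the plant depends on. No glucose preculture is needed.

6. Choose a common T in the tenth batch, before any strain exhausts its xylose. Obtain mean(X) as the area under the dry weight curve divided by T, and calculate q in grams of xylose per gram of cells per hour.

7. Divide each q by the ancestor's and rank the lines. Check ethanol yield and volumetric rate in the plant's feed before choosing, because output also depends on how much biomass a line sustains.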